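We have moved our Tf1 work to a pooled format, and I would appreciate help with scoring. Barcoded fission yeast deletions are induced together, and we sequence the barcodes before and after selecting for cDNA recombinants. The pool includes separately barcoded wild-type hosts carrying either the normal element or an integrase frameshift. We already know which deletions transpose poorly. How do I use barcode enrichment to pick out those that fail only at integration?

Rerun the pool with barcoded wild-type hosts carrying several integrase active-site substitutions, each confirmed to be stable and unable to integrate. Even inactive integrase boosts recombination, so your frameshift barcode understates what an integration-only defect should yield.

Calculate each barcode's after-to-before ratio and normalize it to wild type. Average the active-site controls, and place your threshold just below that mean, allowing for replicate scatter. Expect roughly two-thirds of wild type, but check by plating, since pooled values may differ. Deletions tracking the frameshift lack about a third of the expected signal and should not qualify.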